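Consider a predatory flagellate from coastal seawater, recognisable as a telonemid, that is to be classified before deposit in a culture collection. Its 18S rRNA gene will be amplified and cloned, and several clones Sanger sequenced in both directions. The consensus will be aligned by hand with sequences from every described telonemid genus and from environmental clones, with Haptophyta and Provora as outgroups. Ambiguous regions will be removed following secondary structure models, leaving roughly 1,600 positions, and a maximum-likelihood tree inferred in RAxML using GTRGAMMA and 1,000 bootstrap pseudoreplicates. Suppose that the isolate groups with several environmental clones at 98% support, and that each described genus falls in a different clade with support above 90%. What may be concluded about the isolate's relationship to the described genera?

I first want to know whose gene has reached the tree. A predator's culture contains prey, and their DNA can be amplified and cloned too. But a sequence from an ordinary food flagellate would look plainly foreign in the alignment and fall outside the telonemids. Provided the environmental clones sit within Telonemia, as the sampling implies, the placement agrees with the morphology and prey DNA is not a credible explanation.

Next I consider what PCR and consensus building could do to the sequence. Scattered polymerase errors are largely removed by comparing several clones, and differences among rRNA copies are usually far too small to move an isolate between genus-level clades. A chimera could matter more, but it would have to dominate the clones, and would tend to occupy an unstable position. Strong grouping with independently obtained environmental sequences makes that unlikely.

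Then I ask what is left behind by masking. Removing ambiguous regions loses some of the fastest-changing sites, so close relatives may become harder to separate. Roughly 1,600 positions still represent most of the gene, and the high support for both the isolate's clade and those of the named genera shows that enough signal remains for this question. Those values do not establish the branching order among the clades, which one gene may resolve poorly.

I would conclude that the isolate belongs to a well-supported telonemid lineage distinct from those containing every described genus, and represented in this tree otherwise only by environmental sequences. It should not be assigned to an existing genus on this evidence, and is a good candidate for a new one. I would deposit it as an undescribed telonemid with its strain identifier and sequence, leaving formal naming to a morphological diagnosis, ideally with ultrastructure. I would name a sister genus only if the node joining them is itself well supported.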